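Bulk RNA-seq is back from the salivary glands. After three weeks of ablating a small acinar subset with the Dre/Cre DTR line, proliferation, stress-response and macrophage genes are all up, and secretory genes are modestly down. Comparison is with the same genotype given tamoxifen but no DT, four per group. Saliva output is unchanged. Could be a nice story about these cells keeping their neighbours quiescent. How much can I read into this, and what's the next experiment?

Not much yet about quiescence. Proliferation, stress and macrophage genes are what you'd expect whenever cells are killed and replaced, and the secretory dip could just reflect fewer acinar cells in the sample. Normal saliva output says little because the glands have spare capacity.

I'd also worry about killing beyond your subset. If one driver is pan-acinar, it leaves that whole lineage behind a single stop, which may leak enough DTR to kill cells over three weeks without visible reporter. Your no-DT comparison controls for neither that nor the toxin itself.

Start with any fixed tissue, staining for the reporter, AQP5, Ki67, cleaved caspase-3 and F4/80. Proliferation around lost cells fits either repair or your model, while widespread death in reporter-negative cells suggests off-target killing. Check too that the dividing cells are acinar rather than immune.

Then give the same tamoxifen and DT to both single-driver DTR genotypes and DTR-negative littermates, about five each and sex-matched, since mouse salivary glands are strongly dimorphic. If you can manage only one control, choose the broader driver plus DTR, which puts the most cells at risk, and note that it leaves the subset driver's own effects unmatched. If the controls reproduce the signature, reduce the dosing. Alongside, give double-driver mice just two or three doses and collect at days 3, 7 and 21, with EdU beforehand.

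Proliferation that outlasts inflammation while the subset remains absent would be encouraging. To claim quiescence control, you'd want a comparable random acinar ablation to do less, or to delete a candidate signal without killing the cells.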